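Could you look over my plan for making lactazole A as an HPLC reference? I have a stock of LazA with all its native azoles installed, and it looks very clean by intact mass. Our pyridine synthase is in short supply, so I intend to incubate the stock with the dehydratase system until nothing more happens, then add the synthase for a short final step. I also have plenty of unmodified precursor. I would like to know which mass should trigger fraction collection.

Go back to the unmodified precursor and add every enzyme at the start. Use each at 1–2 µM, with 10 µM compatible glutamyl tRNA, its synthetase, glutamate and Mg-ATP, overnight at 25 °C. Then collect on m/z 701.20 (2+).

Your present plan would mainly yield Dha4-lactazole at 692.20, however clean the stock. With no synthase available to close the ring, the dehydratase works through all five free serines, one more than lactazole A needs. Giving the azole stock both enzymes at once will not rescue it, because that leaves one required dehydration undone and favors 710.21. Competition between dehydration and ring closure is the likely reason, though it is unproven.

If you try a little of the stock anyway, measure it before cyclization. Expect a loss of about 90 Da, against 72 Da for the native pattern. That intermediate's mass, less the leader amide and 18.011 Da, gives the macrocycle mass.

Before pooling fractions, extract all three ions in 0.1 m/z windows, and match retention time and MS/MS against authentic material.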